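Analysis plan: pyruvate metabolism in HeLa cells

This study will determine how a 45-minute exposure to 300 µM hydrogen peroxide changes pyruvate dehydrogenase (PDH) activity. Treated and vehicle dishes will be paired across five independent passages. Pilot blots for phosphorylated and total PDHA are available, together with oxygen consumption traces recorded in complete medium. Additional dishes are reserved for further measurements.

The primary outcome will be directly assayed PDH activity per milligram of protein, expressed as treated divided by vehicle. Mitochondria will be isolated from density-matched dishes with phosphatase inhibitors and without reductants. We predict a ratio below one even if phosphorylation declines, since reversible oxidation of three cysteines in the DLAT subunit can override dephosphorylation. Respiration will be recorded with and without glutaminase inhibition, because glutamine use can raise it. Neither proxy will count as evidence of activation. Findings vary between laboratories, so the assay will test our prediction.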